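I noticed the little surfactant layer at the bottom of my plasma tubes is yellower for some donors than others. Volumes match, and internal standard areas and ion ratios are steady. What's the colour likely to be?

It's most likely bilirubin, along with dietary carotenoids such as beta-carotene and lutein. These give plasma much of its normal yellow colour, and because they're hydrophobic, they concentrate in the small surfactant layer. Levels vary with diet, fasting and harmless conditions such as Gilbert's syndrome, so differences you'd barely notice in plasma become obvious in the extract.

With matching volumes and steady internal standard areas and ion ratios, nothing suggests a problem, and I'd carry on without extra cleanup. If you still have matrix effect testing to do, include one of the yellowest donors among your six lots so that you have it documented.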